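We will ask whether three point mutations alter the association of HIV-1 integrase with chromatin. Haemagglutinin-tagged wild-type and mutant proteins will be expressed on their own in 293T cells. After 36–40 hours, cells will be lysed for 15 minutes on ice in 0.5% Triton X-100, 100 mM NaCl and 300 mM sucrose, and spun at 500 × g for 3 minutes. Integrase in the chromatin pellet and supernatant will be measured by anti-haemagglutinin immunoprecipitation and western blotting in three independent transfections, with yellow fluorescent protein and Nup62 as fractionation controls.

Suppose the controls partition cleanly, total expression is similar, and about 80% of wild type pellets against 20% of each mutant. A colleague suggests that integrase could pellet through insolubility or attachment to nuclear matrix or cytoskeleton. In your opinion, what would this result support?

Detergent fractionation of this kind was developed for normally soluble cellular proteins, and it assumes that they remain in the pellet only when bound to something large. Integrase might violate that assumption because it is poorly soluble when purified at low salt. Yellow fluorescent protein and Nup62 show that the fractions separated, but cannot show what holds integrase there.

For aggregation to explain the result, however, most wild-type protein would have to be insoluble, and all three mutations would have to cure this. Solubilising substitutions exist, but mutations more often worsen folding and increase pelleting. A brief 500 × g spin also collects mainly nuclei and large structures, and integrase expressed in human cells is normally nuclear and tethered to chromatin by LEDGF/p75. Matrix or cytoskeletal attachment would likewise have to account for most of the protein and be lost in every mutant, and there is little reason to expect that.

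The result therefore supports the conclusion that all three mutations substantially reduce chromatin association. Release of wild type by nuclease and moderate salt would be useful confirmation, but the colleague's explanation is unlikely. The assay does not establish direct DNA binding, or whether the mutants have lost tethering, proper folding or nuclear accumulation.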